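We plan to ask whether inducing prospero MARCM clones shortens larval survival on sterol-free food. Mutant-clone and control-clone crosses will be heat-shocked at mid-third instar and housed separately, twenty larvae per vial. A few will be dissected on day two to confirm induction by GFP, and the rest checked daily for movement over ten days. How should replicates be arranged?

The design combines a label that requires continued production with a long period of adversity. Affected cells may then go dark and be recorded as absent, much as cells dying of a fluorescent virus infection can pass for uninfected.

Such fading is likely here. After about a week without pupariation, many late-induced prospero neuroblasts are quiescent-like and have lost GFP, though they retain Miranda. A late count of green cells could therefore mimic regression.

To bias this result, however, late fluorescence would have to determine either an animal's group or its outcome. The cross fixes the group, movement gives the outcome, and GFP is consulted only while clones are young. The usual design stands. Set up several vials per genotype in each of at least three independent batches, score them blind, and compare survival with vial and batch accounted for.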